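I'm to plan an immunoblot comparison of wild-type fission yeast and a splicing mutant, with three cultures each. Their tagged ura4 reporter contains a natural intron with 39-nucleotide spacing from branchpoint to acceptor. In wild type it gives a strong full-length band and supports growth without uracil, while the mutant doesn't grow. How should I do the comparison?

This construct comes recommended by a growth test, and outputs like that can run on very little. The receptor US28 signals even when undetectable by blot, probably because a trace nearly saturates its pathway. Similarly, a reporter that separates strains on plates can leave both blot lanes empty, hiding the defect and requiring a stronger construct.

But that needs wild-type product to be near the detection limit, and mine gives a strong band. Measured output counts for more than the long spacing, and there is room to see a fall.

I'll use the same reporter for plates and blots. I'll grow the six cultures with uracil, load equal protein, and compare full-length bands against a loading control.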